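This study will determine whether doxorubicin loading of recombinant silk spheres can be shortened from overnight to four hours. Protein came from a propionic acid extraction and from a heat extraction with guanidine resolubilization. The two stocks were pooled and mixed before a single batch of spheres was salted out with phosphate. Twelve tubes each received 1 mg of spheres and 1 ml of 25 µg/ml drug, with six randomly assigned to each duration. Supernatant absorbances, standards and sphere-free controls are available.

Purification history matters when the groups being compared contain differently prepared silk. Acid-extracted protein that has avoided guanidine may form spheres about twice as negative and load roughly 70% more doxorubicin, despite being less negative in solution. That effect is provisional and is checked by measuring each sphere type directly. Here, every tube draws on one sphere batch from one pooled stock, so purification cannot explain a difference between durations. No route comparison or guanidine reprocessing is needed.

The analysis will use the ordinary depletion calculation. Absorbances will be converted to concentrations with the standard curve and corrected for losses in the sphere-free controls at each duration. Loading will equal (initial concentration − supernatant concentration) × volume / sphere mass, expressed in µg/mg.

We will report each group's mean and standard deviation, together with the difference in means and its Welch 95% confidence interval. The shorter incubation will be adopted if that interval excludes a loss larger than a margin fixed before the readings are examined. The conclusion will apply to this pooled preparation.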